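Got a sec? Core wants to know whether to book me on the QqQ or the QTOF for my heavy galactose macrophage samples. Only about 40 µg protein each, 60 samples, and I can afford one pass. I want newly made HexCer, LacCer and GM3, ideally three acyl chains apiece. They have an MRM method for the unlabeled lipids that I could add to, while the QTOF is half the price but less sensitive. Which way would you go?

Book the QqQ. With 40 µg protein, the labeled forms of your weaker species will be the limiting signals, and a cheaper run that misses them saves nothing.

Ask the core to extend their method for d18:1 with 16:0, 24:0 and 24:1, keeping their collision energies:

- For HexCer, monitor M+0 and M+6. For LacCer and GM3, include M+12 too, since label also reaches the glucose residue. That's 24 transitions plus internal standards, which is comfortable with scheduling.
- Shift only the precursor if the product is m/z 264.3 in positive mode or the sialic acid ion at 290.1 in negative mode. Any fragment retaining a labeled hexose must shift too.
- Include cells grown without tracer to reveal interference in the heavy channels, and add one internal standard per class before extraction, checking that none overlaps a labeled target.

Since you get one pass, pool a few microliters from your labeled extracts and have them inject that before starting the queue. If peaks are weak, concentrate the samples or drop the worst acyl chain to gain dwell time. Use about 40 µL in glass inserts, randomize the order, and repeat the pool every ten injections.

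The QTOF would win only if you needed full isotope patterns, say after several days of labeling, and a test injection showed it could see your weakest labeled GM3.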